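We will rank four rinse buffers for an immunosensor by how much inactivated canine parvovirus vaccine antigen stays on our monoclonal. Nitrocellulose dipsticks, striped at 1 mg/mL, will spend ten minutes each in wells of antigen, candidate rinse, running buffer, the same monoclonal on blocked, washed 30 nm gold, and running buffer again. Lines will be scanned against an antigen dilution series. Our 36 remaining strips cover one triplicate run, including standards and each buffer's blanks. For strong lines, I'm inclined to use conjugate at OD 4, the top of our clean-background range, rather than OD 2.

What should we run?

Using one monoclonal for both capture and detection requires an antigen with repeated epitopes. A parvovirus capsid has sixty subunits, and inactivated vaccine should consist largely of assembled particles, so captured antigen should have sites free for the gold. Those repeats also let a particle grip several antibodies, which could make mild rinses tie. That would be a real result for this antigen, though the margins may differ on a more sparsely coated sensor.

The sequence deals with most other concerns. Unbound antigen is cleared before the conjugate arrives, making a high-dose hook unlikely. Running buffer separates the candidate rinse from the gold, so there is little chance of a rinse aggregating it or suppressing its binding. Washing the conjugate removes competing free antibody, and each buffer's blanks will show whether it makes the line sticky.

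OD 4 is within your clean-background range, and nothing here suggests it would favour one rinse. Dropping to OD 2 would cost signal where retention is poorest. The remaining risk is that lines near their plateau could hide real antigen losses, but that depends heavily on antigen dose and can happen at either OD. Your dilution series will show whether it applies, whereas comparing two conjugate strengths would use strips you need for replication.

Run it as planned at OD 4, with twelve test strips, twelve buffer blanks and four standard levels in triplicate. Rank the rinses by blank-corrected antigen equivalents on the rising part of the curve, treating differences within replicate scatter as ties.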